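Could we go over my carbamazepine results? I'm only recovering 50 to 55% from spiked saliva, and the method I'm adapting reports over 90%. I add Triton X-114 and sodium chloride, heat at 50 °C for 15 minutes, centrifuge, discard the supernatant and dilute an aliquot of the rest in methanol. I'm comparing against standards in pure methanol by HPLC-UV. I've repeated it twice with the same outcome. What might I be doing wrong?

I'd check the calculation first. Since you dilute only an aliquot, recovery needs the measured concentration, the dilution factor and the actual volume of the whole surfactant phase. That phase also pipettes badly, so dilute all of it to a known volume.

Next, spike a finished blank saliva extract at the concentration expected for full recovery. If it also reads about 55%, your methanol standards are the problem, and you should calibrate in matrix.

If it reads near 100%, assay the supernatant, since carbamazepine is only moderately hydrophobic and may remain there. If so, double the Triton and keep the tubes warm while spinning.

Check the paper's definition too. Recovery against extracted standards can exceed 90% with only half the drug extracted, and a consistent 55% may be perfectly usable.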